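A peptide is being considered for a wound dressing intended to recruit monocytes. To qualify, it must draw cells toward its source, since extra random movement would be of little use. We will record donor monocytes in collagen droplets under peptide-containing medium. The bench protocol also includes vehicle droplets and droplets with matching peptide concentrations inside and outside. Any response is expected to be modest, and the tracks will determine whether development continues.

The decision will rest on comparison with vehicle and on reversal of direction. We will accordingly add droplets containing peptide under peptide-free medium.

The matched condition is an unsafe blank for this decision. Should collagen take up peptide, the free concentration would be higher outside, and cells could follow that difference. When attraction is modest, even slight drift may represent much of the signal, so subtracting it could disqualify a useful candidate.

For every donor, we will calculate v = mean(Δr)/Δt, where r is distance from the droplet center, using identical frame spacing and one preselected window. The peptide will qualify if vehicle v is close to zero, the confidence interval across donors for v(peptide outside) − v(vehicle) lies above zero, and v(peptide inside) is negative. Matched-condition speed minus vehicle speed will describe general stimulation.

Outward drift in matched droplets has only thin support, from neutrophils, and binding has not been shown to cause it. We will measure and present it for these monocytes without applying a preset correction. If it occurs, failure to exceed it will not count as proof of inactivity.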